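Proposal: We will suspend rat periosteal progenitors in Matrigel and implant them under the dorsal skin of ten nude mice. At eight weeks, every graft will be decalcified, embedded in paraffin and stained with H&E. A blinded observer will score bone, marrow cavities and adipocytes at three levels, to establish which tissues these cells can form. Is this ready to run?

Review: Not quite. Objects will be named from their appearance in a sample containing several materials. Whenever that is done, anything with the right outline joins the count. Microbiologists meet this when viruses burst cultured bacteria: mutants unable to make biofilm still clump, and software that counts dark objects credits them with biofilm.

Here the outline is a clear circle. An adipocyte leaves one when processing removes its lipid, but these grafts can also contain fat-free vacuoles, probably leftover Matrigel, even at eight weeks. Blinding won't separate them, and you could claim adipogenic potential from a graft with no fat.

Please reserve part of each graft for frozen sections, since Oil Red O is useless after paraffin. Run that stain and perilipin beside identically processed fat, and count only vacuoles with a perilipin-positive rim, supported by lipid staining. Report double negatives as non-adipocytic spaces. Crowded cavities also need identifying, because they could be inflammatory infiltrate. Compare them with native marrow for blood precursors, megakaryocytes and sinusoids, and keep fresh tissue for flow cytometry of progenitors before calling them marrow-like.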